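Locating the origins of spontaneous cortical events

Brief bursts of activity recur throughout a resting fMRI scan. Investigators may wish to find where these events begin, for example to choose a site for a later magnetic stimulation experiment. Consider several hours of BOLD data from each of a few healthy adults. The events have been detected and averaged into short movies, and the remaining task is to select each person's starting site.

Choosing the first area to brighten risks selecting the fastest vessels instead of the neural source. Hemodynamic response timing varies by seconds, with primary cortex typically early and association cortex late. Even a simultaneous event can therefore appear to spread. Blood arrival, differing by only about half a second, probably explains less. Global signal regression cannot be expected to help enough, even with voxelwise shifts, because network signals carry similar delays.

Correct the timing before choosing a site. Filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find each voxel's τ within ±6 seconds maximizing corr[voxel(t+τ), gray matter mean(t)]. Keep peaks above roughly 0.3, subject to an autocorrelation-adjusted null. Rebuild the movies from voxel(t+τ), and consider only origins that remain reproducibly early. The correction is approximate, since the global signal may include neural timing.

This interpretation has not held consistently across laboratories. Check it by presenting a wide-field checkerboard, mapping lags against the activated region's mean, and correlating them with the resting lags across shared voxels.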